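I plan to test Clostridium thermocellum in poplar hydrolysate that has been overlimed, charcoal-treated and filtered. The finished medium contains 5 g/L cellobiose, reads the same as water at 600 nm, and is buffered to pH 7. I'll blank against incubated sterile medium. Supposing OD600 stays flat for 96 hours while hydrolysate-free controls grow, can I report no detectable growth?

Best answer: Hydrolysate brings to mind the problem of a sample contributing its own signal at the measuring wavelength. In jumping insects, for instance, ordinary cuticle glows blue and can be counted as the blue-glowing protein resilin.

For a background to conceal an increase, it has to be present and then diminish. That happens with brown poplar hydrolysate, which C. thermocellum can lighten enough to cancel modest growth or push readings negative. But the absorbance lost can never exceed what the medium had, and yours reads like water. There is nothing at 600 nm for the cells to remove.

Go ahead with your sterile blank, and mix each culture before reading it. If the change stays within replicate noise, report no detectable growth in this medium over 96 hours.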